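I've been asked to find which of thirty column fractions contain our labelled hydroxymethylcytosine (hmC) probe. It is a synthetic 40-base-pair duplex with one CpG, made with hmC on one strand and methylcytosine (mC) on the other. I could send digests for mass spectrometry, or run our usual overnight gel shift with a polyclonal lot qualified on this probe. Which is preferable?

I'd be trusting one binder to tell me where something is absent. That goes wrong when the target comes in several forms and some escape recognition. With hmC, the opposite strand can decide it: a polyclonal may shift hmC/mC and hmC/hmC but hardly touch hmC facing unmodified C, while looking perfectly specific against mC/mC.

But that needs a second form to be present. Every probe molecule here was built as hmC/mC, which this lot is known to bind. There is no other pairing to overlook, so thirty digests would buy me little.

I'll use the gel shift, incubating overnight at 4°C, running a cold native gel and keeping the fractions that shift.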